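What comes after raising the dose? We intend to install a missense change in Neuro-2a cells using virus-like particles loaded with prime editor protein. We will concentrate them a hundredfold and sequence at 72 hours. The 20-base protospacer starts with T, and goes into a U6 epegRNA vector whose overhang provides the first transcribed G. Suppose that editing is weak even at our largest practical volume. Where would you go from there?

Best answer: Once you can't add more packages, what counts is how well each one works. Their contents are finite and short-lived, so inefficiencies that ongoing synthesis would mask can show up in full.

Your vector introduces one candidate. You order 20 bases, but the cell makes a spacer of 21, and the surplus G probably weakens the guide's association with Cas9. You might blame your concentration step when the loss lies in the RNA.

Removing that base can recover roughly three- to fivefold, though not at every target. The easy route is to insert only protospacer positions 2–20, letting the vector's G take position one. Also build the native T-starting 20-mer, altering the junction so that no G precedes it. Prepare both alongside the original, and choose using matched particle doses below saturation.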